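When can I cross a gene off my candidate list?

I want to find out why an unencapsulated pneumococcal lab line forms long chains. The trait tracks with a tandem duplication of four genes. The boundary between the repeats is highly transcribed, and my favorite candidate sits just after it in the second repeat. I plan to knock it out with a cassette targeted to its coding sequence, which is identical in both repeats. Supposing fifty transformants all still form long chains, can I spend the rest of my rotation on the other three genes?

Not until you know which copy those clones have lost. With this arrangement in pneumococcus, a cassette that fits both copies can end up in the first in every transformant. Your fifty clones could all retain the copy behind the active junction, so you might discard the very gene responsible. Nobody knows whether the skew reflects recombination preference or failure of the other insertions to give colonies. It may not occur at your locus, but checking takes just two or three PCRs per clone.

1. Set up several independent transformations. One workable way to try to favor single insertions is to make six serial 1:10 dilutions of donor DNA and transform 10 μl of each. Take about a dozen colonies in total, from the lowest concentration that yields any.

2. Run a PCR specific to each copy and one for the junction, including the parent. Reject double insertions and anything that has lost the junction.

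3. If you have both knockouts, measure chain length in independent clones of each.

4. If the second is missing, try moving a homology arm into sequence unique to its position. That is a first thing to try, with no guarantee, and it is useless if the insertion is toxic.

5. For indirect evidence, build plasmid GFP reporters with no promoter, the native promoter, and the junction plus the native promoter. Grow triplicates to an OD660 of 0.5, resuspend the cells from 1 ml in 200 μl of PBS, and read fluorescence. Watch growth, which the junction construct can slow. A stronger junction signal implicates the second copy, but does not show that chaining requires it.

If all you have is long-chained first-copy knockouts, conclude only that the first copy is unnecessary, and keep the gene on your list.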